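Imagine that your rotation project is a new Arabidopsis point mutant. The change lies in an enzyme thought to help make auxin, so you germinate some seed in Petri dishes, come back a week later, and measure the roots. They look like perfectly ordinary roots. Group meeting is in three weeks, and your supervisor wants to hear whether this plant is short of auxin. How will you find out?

Sow again, and stand those plates up. Give them three days of dark, then four of nonstop light, upright throughout. Why? Because flat plates can hide a weak deficiency. Even mild-mannered wei8, the taa1 single mutant, loses its sense of down when grown this way, and its meristems degenerate. You would think you had wei8 tar2! That observation comes mostly from one lab, so sow wei8 and wild type alongside and see for yourself. If your mutant also falters, measure auxin or try a rescue, because transport and signaling faults can look similar.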